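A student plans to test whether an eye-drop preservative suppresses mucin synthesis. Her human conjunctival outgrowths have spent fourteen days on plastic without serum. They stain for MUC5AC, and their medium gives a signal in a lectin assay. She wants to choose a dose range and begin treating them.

**What would a quick experiment get wrong?** It could clear the preservative because there was no synthesis left to suppress. Outgrowths can stain and release mucin after MUC5AC transcripts become undetectable.

**What should she establish before dosing?** She should track MUC5AC mRNA, full-size protein (about 500 kDa upward), and stored and secreted mucin in untreated outgrowths at days 7 and 14, using the donor's uncultured epithelium as her baseline.

**When can she proceed?** She can proceed if transcript and large protein remain clear and all four measures hold up. Otherwise, she needs another model.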